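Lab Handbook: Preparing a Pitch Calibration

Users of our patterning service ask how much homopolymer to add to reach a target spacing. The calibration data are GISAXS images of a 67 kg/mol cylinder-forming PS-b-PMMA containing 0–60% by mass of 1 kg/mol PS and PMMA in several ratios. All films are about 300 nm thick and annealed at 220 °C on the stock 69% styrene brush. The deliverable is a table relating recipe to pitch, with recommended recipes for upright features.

Assign orientation before calculating any pitch. The stock brush stands neat cylinders upright, but in heavy blends you should expect horizontal cylinders and mostly vertical lamellae. Overlooking this corrupts both the spacings and the recommendations.

1. Calculate total PS as (1 − h)f + hs, where h is the homopolymer mass fraction, f is the copolymer's PS fraction and s is the additive's PS fraction. This estimates morphology. Lamellae take over below a boundary between 0.46 and 0.60, depending on the additive ratio.

2. Flag unsuitable loadings, because they give unreliable patterns. Cylinders are poorly ordered and randomly oriented below about h = 0.2. Order is best around 0.5–0.6. Disorder starts near 0.64, shifting to about 0.5 for PMMA alone and 0.7 for PS-rich additives.

3. Ask which homopolymer each orientation excludes from the substrate, where short chains probably accumulate. Flat cylinders exclude PMMA, but PS contact with the brush compensates. Flat lamellae would exclude far more, so lamellae tend to stand.

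4. Follow the primary peak q* upward from low loading, because the brightest reflection can change identity.

5. Assign horizontal cylinders when the dominant in-plane peak lies near (√3/2)q*. Using that position in 2π/q inflates the period by about 15%, which resembles swelling.

6. Assign vertical lamellae when in-plane peaks fall at integer multiples of q* without a ring. A ring signals random orientations, and the beamstop can conceal flat lamellae.

7. Image cross sections to confirm that domains reach the substrate. Top views are insufficient, since spheres in PS-rich blends can also look hexagonal.

8. Tabulate 2π/q* for lamellar pitch and 4π/(√3q*) for cylinder center spacing. Recommend only recipes confirmed to be upright.

These expectations rest on one copolymer, brush and thickness, and substrate enrichment is inferred. Determine orientation afresh for longer additives, much thinner films or another brush.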